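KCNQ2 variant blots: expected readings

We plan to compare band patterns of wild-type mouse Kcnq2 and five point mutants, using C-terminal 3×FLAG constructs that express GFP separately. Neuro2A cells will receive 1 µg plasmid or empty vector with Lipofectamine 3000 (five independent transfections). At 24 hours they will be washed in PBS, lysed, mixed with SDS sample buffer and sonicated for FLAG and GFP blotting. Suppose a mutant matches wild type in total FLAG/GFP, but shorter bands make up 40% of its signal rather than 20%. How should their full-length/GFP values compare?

The FLAG antibody detects full-length Kcnq2 and any shorter species retaining the C terminus. Each molecule carries one 3×FLAG tag, so signal approximately follows molecule number, while separately expressed GFP corrects for transfection and loading. Full-length/GFP is therefore total FLAG/GFP multiplied by the fraction of signal in the full-length band.

Neuro2A cells might cleave the channel differently from native neurons. However, both constructs meet the same cellular machinery and handling, so a consistent difference between them reflects the mutation. Host-specific processing would bear on extending the finding to the brain, but it cannot alter this comparison of measured band fractions.

With total FLAG/GFP set to 1 for both, wild type gives a full-length value of 0.80 and the mutant gives 0.60. The mutant's full-length/GFP should be **0.60/0.80 = 0.75 times wild type, or 25% lower**, while its shorter-band/GFP value is doubled.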